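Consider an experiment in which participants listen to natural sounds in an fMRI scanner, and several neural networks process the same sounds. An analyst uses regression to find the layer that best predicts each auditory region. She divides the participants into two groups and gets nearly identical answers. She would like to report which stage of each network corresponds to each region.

**1. What does her replication leave untested?**

It leaves the metric untested, since both groups were scored the same way. Regression reweights units and can disregard features absent from the brain. Representational similarity analysis (RSA) uses units without reweighting, so those features hurt the match. RSA might favor quite different layers just as reproducibly, and neither metric is known to be the right one.

**2. What should she calculate next?**

She should compute dissimilarities, one minus Pearson's r, for all sound pairs, and choose the layer whose dissimilarities best rank-correlate with each region's. After expressing both metrics' choices as (index − 1)/(layers − 1), she should correlate them across network-region pairs. She then compares this with each metric's correlation between participant groups.

**3. What can she claim if both metrics replicate well but agree poorly?**

The exact layers depend on the metric, and recruiting more people is unlikely to change that. She should label disputed assignments by metric and base her conclusion on what both support. That may be only the regions' ordering, tested under each metric with paired signed-rank tests across networks.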